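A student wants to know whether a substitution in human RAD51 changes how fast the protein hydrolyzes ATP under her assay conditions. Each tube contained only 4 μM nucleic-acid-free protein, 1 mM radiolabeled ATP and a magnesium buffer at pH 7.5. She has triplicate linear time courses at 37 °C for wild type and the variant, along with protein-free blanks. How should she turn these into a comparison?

Begin with where the product comes from. If each protomer hydrolyzes k molecules of ATP per minute and background breakdown contributes a rate b, then, while little ATP has been consumed,

[ADP](t) = [ADP](0) + (k[E] + b)t.

The sample slope is therefore k[E] + b, and the blank slope is b.

When ssDNA is present, k also depends on the ratio of DNA to protein. Wild-type activity peaks near 3 nucleotides per protomer and then declines. Because variants need not decline in proportion, excess DNA can conceal a nearly twofold difference, and each protein needs a DNA titration.

These tubes contain no DNA, so neither protein can have been pushed past its DNA optimum. The ordinary calculation follows directly:

k = (sample slope − blank slope)/[E].

Express the slopes in μM per minute and divide each corrected slope by 4 μM. Average the replicates and report the variant-to-wild-type ratio with its uncertainty. Label the result as DNA-independent turnover at 1 mM ATP, which answers her question.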